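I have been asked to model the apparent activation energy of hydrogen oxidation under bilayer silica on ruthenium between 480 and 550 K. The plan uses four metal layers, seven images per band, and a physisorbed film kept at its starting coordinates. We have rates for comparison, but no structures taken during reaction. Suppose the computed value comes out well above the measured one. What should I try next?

Before adding images, I should look at the component that is loose in reality and immobile in the model. Immobilizing something whose position is unknown forces every intermediate to fit a guessed space, and the cost of fitting gets counted as chemistry.

My frozen silica cannot rise over adsorbates, which probably inflates repulsion. It cannot slide either, and sliding can be worth some 0.7 eV for OH + H, apparently through alignment with a ring center. I might blame the functional for my own constraint. Still, freedom does not lower every barrier, since water escapes faster under a laterally pinned film.

I will replace the frozen calculation with two series from the optimized start, one fully relaxed and one with only the film's x and y fixed. Both need hydrogen entry and water escape through each layer, and each gets its own kinetic model across the temperature range. Scaling forward and reverse constants together should reveal which steps set the activation energy. I will compare both predictions with experiment, keep the conclusions they share, and quote a range where they part.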